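In positive electrospray LC-MS, indapamide impurity C (2-methylindolin-1-amine) may appear mainly as [M+H−2H]⁺ at m/z 147.0917, with only a weak [M+H]⁺ at 149.1073. An impurity or degradation screen that extracts only the calculated [M+H]⁺ could then miss most of the signal and give a false negative.

The cause is unknown. Oxidation in the source is possible, but so is a standard that has oxidised before injection, in which case 147.0917 would belong to a different compound. The pattern is not established beyond impurity C on a Q-TOF with water, acetonitrile and 0.1% formic acid. An extra trace costs nothing, however, so also extract the ion 2.01565 below [M+H]⁺ on other instruments and for other free N-aminoindolines.

Ordinary [M+H]⁺ extraction remains right for indapamide itself (366.0674) and its degradant 3-methylcinnoline (145.0760).

Impurity C is a common product of acid hydrolysis, but a missing peak does not rule hydrolysis out. In 0.1 N hydrochloric acid at 70 °C for 24 hours, indapamide yields dehydro-indapamide, 3-methylcinnoline and 4-chloro-3-sulfamoylbenzoic acid without detectable impurity C. The benzoic acid product requires negative mode ([M−H]⁻, 233.9633), so run both polarities and compare the amounts of products with the loss of parent drug, for example by quantitative NMR.

A peak at 147.0917 does not identify impurity C by itself. The protonated aminoindole degradant, 2-methylindol-1-amine, has the same formula, C9H11N2⁺, so no mass resolution can distinguish them. Match the retention time to your standard and, if the aminoindole is available, confirm that the two separate.

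To choose your ion, inject freshly dissolved impurity C in full scan at low collision energy. Extract each mass separately, starting with a window of ±0.003 Da, and overlay both traces with the UV trace. If only 147.0917 appears, use it once you have verified the standard by NMR or against a new lot. If 147.0917 is absent or elutes separately from the main UV peak, use 149.1073. If both ions follow that peak, the hydrogen loss most likely occurs after the column, so try 147.0917 first and keep whichever ion gives the better reproducible signal-to-noise ratio in spiked matrix. Before quantifying, confirm that the ion ratio stays stable across concentrations and run order.

Whenever you look for impurity C, extract both 147.0917 and 149.1073, let a fresh standard decide which to measure, and identify the peak by retention time.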